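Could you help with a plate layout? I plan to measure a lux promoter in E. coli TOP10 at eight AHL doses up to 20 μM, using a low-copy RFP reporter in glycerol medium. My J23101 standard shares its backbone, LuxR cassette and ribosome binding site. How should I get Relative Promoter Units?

Your standard carries the machinery for sensing your treatment. Whenever a treatment shifts a standard, everything scaled to it shifts too. Plant biologists meet this when DTT, meant to set a peroxide sensor's minimum, oxidises it instead, probably through stress, making leaves seem less oxidised than they are.

Your scale rests on J23101, so any drop there would exaggerate induction. And LuxR plus AHL can repress J23101, modestly at 10 nM to 1 μM and by nearly four-fifths at 20 μM.

Give the reference wells solvent only. Subtract backgrounds, average (dF/dt)/OD over exponential growth, and divide every test dose by that one reference value. Add a few dosed J23101 wells to gauge the repression, but never use them as the denominator.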